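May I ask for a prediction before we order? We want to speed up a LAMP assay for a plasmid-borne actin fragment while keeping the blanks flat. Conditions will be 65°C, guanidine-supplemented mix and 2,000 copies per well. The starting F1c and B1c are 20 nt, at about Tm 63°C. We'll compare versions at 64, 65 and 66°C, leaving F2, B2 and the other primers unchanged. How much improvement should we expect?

You are fine-tuning a number that may not describe the structure you care about. A standard Tm refers to strands that separate completely on melting. The two sides of a hairpin remain connected, and so are probably stable enough well before the calculated value reaches the incubation temperature. Lengthening them further may just increase the chances of pairing in the wrong place.

F1c and B1c form your hairpins, and all your versions sit in the conventional range. They may differ somewhat, but I wouldn't count on a gain, and you could come away believing that the assay has no more to give.

The improvement often lies considerably lower, at 12-17 nt. Where trimming speeds up a conventional set, it can save roughly a quarter of the time to threshold, although I can't promise that for yours. Going down to about 10 nt tends to slow things again.

Replace your variants with four pairs in which both stems lose bases from their 5′ ends: about 17 nt at 57°C, 15-16 nt at 52°C, 14 nt at 47°C and 12 nt at 40°C. Give them all 90 minutes with replicate positives and no-template controls. Sort them by their worst control and take the fastest in the cleanest group, even if it is a couple of bases shorter than the fastest overall.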